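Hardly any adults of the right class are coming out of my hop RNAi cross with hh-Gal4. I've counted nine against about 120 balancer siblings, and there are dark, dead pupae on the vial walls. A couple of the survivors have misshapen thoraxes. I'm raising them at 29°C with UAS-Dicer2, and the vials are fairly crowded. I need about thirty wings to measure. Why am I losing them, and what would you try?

Most likely the knockdown is too strong and is killing them as pupae. hh-Gal4 is active in posterior compartments throughout the animal, and 29°C plus Dicer2 pushes it hard. The misshapen thoraxes fit with trouble in disc development or eversion. I'd repeat at 25°C in uncrowded vials, with and without Dicer2, and use the strongest condition that gives good survival.

These are the causes to consider, likeliest first:

- Excessive hop knockdown should ease at 25°C or without Dicer2. If they still die, try 22°C.
- Crowding and heat probably add to the losses, and crowding also shrinks wings. Use about five females and three males per vial and flip daily, or transfer 40 to 50 larvae to each.
- The driver with Dicer2 may be sickly at 29°C by itself. Cross it to a control hairpin in parallel, which also supplies your comparison wings.
- An off-target effect is possible, so try an independent hop hairpin. If yours is a VDRC KK line, check for the 40D insertion, which can cause wing phenotypes of its own.

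For a quick check today, open a dozen dead pupae and look for uneverted wings or split thoraxes. If your balancer is TM6B with Tubby, mostly non-Tubby corpses confirm that the loss is specific to the driver class, while many dead Tubby pupae implicate the culture conditions. Check your expected ratio too, because two segregating balancers would predict only about 40 of the right class, rather than 120.

If lethality persists, switch to nub-Gal4, which largely spares the thorax, although it covers both compartments and misses much of the hinge. To keep hh-Gal4, add tub-Gal80ts and shift from 18°C to 29°C for a two-day larval window.

I wouldn't just scale up the present cross, since the escapers probably have the weakest knockdown. Set up six to eight vials per condition, measure one wing per fly from a single sex, and keep collecting for several extra days because knockdown flies may emerge late. Compare each compartment with the same one in control wings, since JAK/STAT knockdown can raise the ligand Upd and might affect the anterior too.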